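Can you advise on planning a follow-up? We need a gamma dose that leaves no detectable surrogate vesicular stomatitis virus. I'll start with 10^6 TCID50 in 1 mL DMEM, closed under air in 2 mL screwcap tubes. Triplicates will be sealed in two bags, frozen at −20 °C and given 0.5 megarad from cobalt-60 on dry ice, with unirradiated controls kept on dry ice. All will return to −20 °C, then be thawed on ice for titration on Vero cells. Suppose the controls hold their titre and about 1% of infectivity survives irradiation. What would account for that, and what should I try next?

I'll start from the slope: two logs lost at 0.5 megarad means about 0.25 megarad, or 2.5 kGy, per log. That seems reasonable for this virus on dry ice, where radicals barely diffuse and inactivation depends mostly on direct hits. Random damage averaging 4.6 lethal hits per virion leaves 1% untouched, so I don't need a resistant fraction to explain it.

Could ozone from the trapped air be contributing? Roughly 1 mL of air weighs a little over a milligram and absorbs about 6 mJ, making several nanomoles of ozone at most. The medium absorbs about 5 J throughout its volume. Ozone would reach only the frozen surface, and any left at thawing would meet micromoles of amino acids and other scavengers in DMEM. I can't see headspace shifting the result appreciably. I also considered damage from freezing and storage at −20 °C, but the controls holding their titre rules out a substantial handling loss.

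I read this as ordinary dose-limited survival, and I'd next try 1, 1.5, 2, 2.5 and 3 megarad with the same tubes and fill, dosimeters beside the samples, and enough dry ice for the longest exposure. Extrapolating roughly, 1.5 megarad leaves 1 TCID50 per tube, which is borderline, while 2 megarad leaves 0.01. I'd therefore expect undetectable virus at about 2 megarad, with 2.5 to 3 giving a margin if the curve stays straight. I'd confirm that by culturing each tube's entire contents on Vero cells through two or three passages, alongside a low-dose positive control.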